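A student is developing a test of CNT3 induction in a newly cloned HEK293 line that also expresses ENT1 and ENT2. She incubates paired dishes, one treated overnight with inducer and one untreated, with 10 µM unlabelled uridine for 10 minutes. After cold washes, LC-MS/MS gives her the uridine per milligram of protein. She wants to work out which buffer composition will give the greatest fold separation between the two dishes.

Let B be the control content, including native uridine, and T the extra content from induction. The ratio is R = 1 + T/B.

An inhibitor multiplying T by a and B by b gives R = 1 + (a/b)(T/B), which improves only if a exceeds b.

For uridine, dipyridamole can give a ≈ 2 but b ≈ 4, perhaps by trapping, roughly halving R. NBMPR keeps b near 1, as dipyridamole can for gemcitabine.

These factors may not generalise. For every substrate, measure R with no inhibitor, 50 nM NBMPR and 5 µM dipyridamole, and take the largest.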